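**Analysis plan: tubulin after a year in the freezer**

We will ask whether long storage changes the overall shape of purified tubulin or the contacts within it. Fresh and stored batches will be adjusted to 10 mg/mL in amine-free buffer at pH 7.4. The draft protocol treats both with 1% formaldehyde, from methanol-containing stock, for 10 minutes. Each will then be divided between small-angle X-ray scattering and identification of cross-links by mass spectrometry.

We will replace the fixation step. Within 10 minutes, 1% formaldehyde aggregates purified tubulin and inflates its apparent size, although most cross-links can still fit the known structure. We would be comparing two altered samples.

Each batch will instead receive freshly dissolved bis(sulfosuccinimidyl)suberate (BS³) at 10 mM, which leaves tubulin scattering essentially unchanged for an hour. After 30 minutes, we will quench with 20 mM Tris-HCl, pH 8. We will overlay each buffer-subtracted curve on that of an untreated portion of the same batch, and use preparations that match for the storage comparison.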